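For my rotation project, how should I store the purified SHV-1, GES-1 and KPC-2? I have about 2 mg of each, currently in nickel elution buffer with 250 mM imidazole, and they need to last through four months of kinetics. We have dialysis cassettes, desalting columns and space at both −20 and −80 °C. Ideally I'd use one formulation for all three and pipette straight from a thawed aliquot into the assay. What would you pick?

I'd store all three at −80 °C in 10 mM HEPES, pH 7.0, with 150 mM NaCl and 10% glycerol. These class A enzymes generally freeze well and should last four months without zinc or reducing agent, which is best omitted because they contain a disulfide.

Remove the imidazole now. Desalting is quickest for volumes of a few milliliters; for more, dialyze at 4 °C in a 10 kDa cassette against two changes of 500 mL, one overnight. Use separate columns or cassettes, since trace KPC-2 would give the others false carbapenemase activity. Spin out any precipitate, measure A280, and aim for 0.5 to 1 mg/mL. Flash-freeze 20 µL single-use aliquots, giving at least 100 per enzyme before losses.

That stock is roughly 17 to 35 µM, so most assays will need an intermediate dilution. Make it fresh each day in assay buffer with 0.1 mg/mL BSA and keep it on ice, because dilute enzyme sticks to plastic. Glycerol carryover will be negligible, even for slow substrates needing more enzyme. For KPC-2 assays, use the same HEPES and NaCl, because phosphate competes with substrate and inflates its Km. A phosphate stock is fine if carryover stays below about 0.5 mM.

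If you'd rather sample one tube repeatedly, 50% glycerol at −20 °C stays liquid and also works, though it is harder to pipette accurately. Either way, record a nitrocefin rate before freezing and after the first thaw, then repeat it on each kinetics day to catch any drift.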